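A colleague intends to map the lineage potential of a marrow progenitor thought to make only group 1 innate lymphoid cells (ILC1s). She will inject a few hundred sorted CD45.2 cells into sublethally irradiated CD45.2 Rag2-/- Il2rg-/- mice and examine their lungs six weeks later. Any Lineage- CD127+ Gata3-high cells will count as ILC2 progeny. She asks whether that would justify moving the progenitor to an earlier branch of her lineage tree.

The tree could end up resting on cells she never injected. A few Gata3-high cells fall in this gate in the lungs of some untransplanted Rag2-/- Il2rg-/- mice, and her small graft may yield very few itself.

Findings are mixed across labs, so she should examine about three irradiated, uninjected hosts alongside a wild-type mouse. The lung panel needs viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25, with fluorescence-minus-one controls and as many events as recipients get.

The known host cells lack ST2 and CD25. If hers do too, demanding both on Gata3-high RORγt- cells, gated against those hosts, is a reasonable way to score mature ILC2s. Cells short of either marker would remain ambiguous, since they could include real progeny.

For her question, origin matters most. Counts near background, or a branch drawn from marker-negative cells, require a donor label or genotyping of sorted cells. I recommend sorting from CD45.1 donors, keeping the uninjected group, and redrawing the tree only if the ILC2s carry CD45.1.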